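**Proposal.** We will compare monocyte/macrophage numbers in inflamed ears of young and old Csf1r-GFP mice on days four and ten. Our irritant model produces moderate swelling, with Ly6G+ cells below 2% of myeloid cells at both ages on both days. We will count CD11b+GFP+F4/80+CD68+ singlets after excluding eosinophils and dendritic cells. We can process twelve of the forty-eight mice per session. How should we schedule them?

**Review.** The schedule is only useful if the gate counts what it claims to, and this one relies on familiar markers in altered tissue. Such counts become inflated when another population shares the markers and is numerous enough to matter. In infected skin, late-accumulating Ly6G+ cells, probably unrelated to monocytes in origin, can express GFP, F4/80 and CD68 and even look mononuclear. It takes Ly6G/Ly6C staining to separate them.

Here, however, Ly6G+ cells are rare in every group being compared, so they cannot account for an appreciable part of the infiltrate. Use the proposed gate. Run four sessions, each with three mice from every combination of age and day, staggering the irritant applications so that harvests coincide. Report monocytes/macrophages per ear, with session as a blocking factor.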